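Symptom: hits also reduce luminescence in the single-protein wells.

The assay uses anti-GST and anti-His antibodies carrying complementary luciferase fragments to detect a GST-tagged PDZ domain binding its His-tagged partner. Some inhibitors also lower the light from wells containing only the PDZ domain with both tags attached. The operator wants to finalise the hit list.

Possible causes: The compounds may disturb detection, or they may really bind the PDZ domain. These wells contain the target, so they cannot tell you which.

Action: Leave the hits on the list while you titrate them against His-GST, at the same concentration as the doubly tagged domain and with identical detection reagents and buffer. Remove any that inhibit at similar doses to the main assay. If His-GST is unaffected, check direct binding to the GST-free domain by thermophoresis or SPR. This profile is only lightly validated and can also arise from target aggregation.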